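A worm geneticist naturally assumes that gene silencing directed by the neuronal rab-3 promoter stays in neurons. Yet such transgenes can become active in the intestine as adults age. A change in lifespan attributed to the nervous system may therefore originate partly or wholly in the gut.

A plankton ecologist places similar trust in PCR primers described as specific to the diatom Pseudo-nitzschia. In Arctic water they also amplify a diatom of another genus, adding a false species to the tally. In both cases, specificity established under limited conditions fails elsewhere, and the target receives credit for an outsider's contribution.

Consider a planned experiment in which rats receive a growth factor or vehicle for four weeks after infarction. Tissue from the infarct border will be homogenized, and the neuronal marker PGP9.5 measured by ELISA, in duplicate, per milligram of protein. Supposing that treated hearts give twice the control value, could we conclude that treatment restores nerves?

This inference also rests on a single label having a single source. PGP9.5 corresponds to the promoter or primers, nerves to the intended target, and cardiomyocytes to the gut or the second diatom. A treatment that increased expression in muscle would pass for one that regenerated nerves.

In mice, PGP9.5 (UCHL1) is not confined to cardiac nerves. Myocytes account for an estimated 70–85% at baseline and for the rise after infarction, so homogenates cannot measure innervation. The share in rats needs its own check, for example with denervated tissue, but an ELISA is as blind to cellular origin as a blot. Report only a doubling of total myocardial UCHL1. To test regeneration, reserve matched blocks before homogenizing, and stain sections for PGP9.5, troponin T and tyrosine hydroxylase. Measure the area of fibers outside myocytes per myocardial area, and check that the second nerve marker supports the result.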